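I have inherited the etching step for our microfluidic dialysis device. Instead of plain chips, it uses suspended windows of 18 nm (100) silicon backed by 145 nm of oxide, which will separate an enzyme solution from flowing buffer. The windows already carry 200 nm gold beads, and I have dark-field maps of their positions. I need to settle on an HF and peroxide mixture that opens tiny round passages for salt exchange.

Oxide under a very thin silicon layer stops gold from boring downward, and suspending the stack doesn't change that. If I borrowed an HF-rich bulk recipe with around 0.15 M peroxide, my beads would probably plow along the window. The cuts would stay below 10 nm in width but could reach micrometers in length.

So my main decision is to limit the oxidant to roughly 20 mM while holding HF at 19 M. I'll make it fresh from water, 49% HF and 30% peroxide in a 160:320:1 volume ratio. I must mask the exposed oxide underneath, then give each chip 10–20 µL for about a minute. Even that little HF demands full protection, as skin exposure can be lethal.

This concentration has only qualitative backing, so I'll sacrifice one device first. Any slits in a broad SEM survey mean halving the peroxide without touching the HF. Under differential interference contrast I want circular undercuts, and with this oxide thickness, those exceeding 180 nm should mark open channels. TEM will give me the actual diameters.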